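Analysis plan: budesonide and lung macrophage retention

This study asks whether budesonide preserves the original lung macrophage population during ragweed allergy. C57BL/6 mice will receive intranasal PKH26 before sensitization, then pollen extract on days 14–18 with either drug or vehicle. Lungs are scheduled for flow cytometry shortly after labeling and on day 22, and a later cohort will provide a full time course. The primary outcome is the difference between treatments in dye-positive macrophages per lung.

Before comparing treatments, we will establish which cells carry dye while challenges are under way. Dendritic cells can acquire it transiently, leaving early, final and saline samples looking specific. If budesonide alters their number or uptake, misclassified dendritic cells could appear as a drug effect on residents.

Sampling. On days 15 and 19, we will harvest four labeled ragweed mice from each treatment arm and four labeled saline controls. An undyed ragweed mouse will define autofluorescence on each day. All harvests will use an identical panel.

Gating. With the PKH26 channel hidden, we will identify alveolar macrophages, interstitial macrophages, dendritic cells, monocytes, eosinophils and neutrophils. CD64 and MerTK will separate macrophages from dendritic cells, since CD11c, CD11b and MHCII overlap. Siglec-F will help keep alveolar cells out of the interstitial gate.

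Reporting. Every population will have a labeled count and a labeled fraction, calculated as PKH26-positive cells over all cells in its gate. Both are required because the dendritic cell pool may shrink at the onset of challenge.

Baseline. The early harvest will fix starting efficiency separately for the two macrophage compartments. Incomplete labeling and substantial interstitial labeling are both anticipated, and neither is grounds for exclusion. Expansion with an unchanged fraction will suggest local division, to be corroborated with Ki67. A reduced fraction will be read as possible recruitment or dye dilution.

Decision rule. The label will be accepted as specific if all non-macrophage populations remain near control values on both days. Negative monocytes and granulocytes alone will not suffice. If dendritic cells are positive, a treatment effect must persist under stricter exclusion of them, and residency will not be claimed solely from dye.

Limitations. Support for this uptake comes from a different strain and allergen, and its mechanism is unconfirmed. Our dates target expected macrophage turnover and will be revised if cell counts place it elsewhere.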